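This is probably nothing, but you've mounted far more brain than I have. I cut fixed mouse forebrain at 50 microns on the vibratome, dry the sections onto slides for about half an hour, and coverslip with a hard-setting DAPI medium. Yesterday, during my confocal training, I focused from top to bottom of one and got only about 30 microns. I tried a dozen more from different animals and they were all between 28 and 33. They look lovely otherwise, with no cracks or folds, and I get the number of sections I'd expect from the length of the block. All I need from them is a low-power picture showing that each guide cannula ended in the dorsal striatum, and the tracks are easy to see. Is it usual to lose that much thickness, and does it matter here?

Yes, that's usual, and it doesn't matter for checking cannula placement. Sections collapse in thickness as they dry onto glass, and hard-setting medium shrinks them further as it cures, so ending up at 30 microns from 50 is quite ordinary. If you used a dry objective, refractive index mismatch also makes the focus travel read less than the true thickness. Your consistent measurements and expected section count both suggest that the vibratome is cutting properly.

Because the tissue sticks to the slide, it changes much less in width and height, so the tracks keep their position relative to the corpus callosum and ventricle. Take your low-power pictures with those landmarks in view, choose the section where each track is deepest, and match it to the atlas. If you estimate anteroposterior distance by counting sections, use the 50 microns you cut. If your injector extended beyond the guide, remember that the infusion site is that much deeper.

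Shrinkage would only need attention if you later wanted 3D morphology or stereological counts, in which case you'd minimize drying and use a spacer with a non-setting medium. For this job, carry on as you are.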